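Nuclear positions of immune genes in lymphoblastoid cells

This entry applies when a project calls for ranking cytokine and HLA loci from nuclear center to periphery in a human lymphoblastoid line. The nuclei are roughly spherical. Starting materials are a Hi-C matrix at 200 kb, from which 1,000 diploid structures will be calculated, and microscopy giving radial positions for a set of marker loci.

1. Do not clear away all probabilities under 1%. Infrequent contacts between chromosomes jointly constrain placement. When 1,000 diploid structures are rebuilt at 200 kb from simulated fibroblast Hi-C alone, an interchromosomal floor of 0.008 already loses the reference radial positions, while 0.002 recovers them.

2. Prepare two jobs, with interchromosomal floors of 0.002 and 0.008. Hold the intrachromosomal floor and every other setting constant, so that only one thing differs. Both jobs are needed because behavior in flat, simulated fibroblast nuclei may not extend to round nuclei and real libraries.

3. Lower each floor gradually from high probabilities, reaching convergence before admitting more contacts. Run each job to its assigned endpoint, since well-folded chromosomes can still lie at the wrong depth.

4. Supply no microscopy to either job. It must remain an independent test.

5. Plot modeled against measured radial position for the markers, and rank the immune genes using the job that follows the microscopy more closely.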